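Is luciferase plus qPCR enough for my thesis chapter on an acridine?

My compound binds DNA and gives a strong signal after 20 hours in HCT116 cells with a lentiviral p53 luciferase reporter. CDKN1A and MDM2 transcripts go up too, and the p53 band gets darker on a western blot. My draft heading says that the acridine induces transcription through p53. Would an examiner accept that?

An examiner should ask what happens when p53 is absent. Nucleosome-destabilizing intercalators, including doxorubicin, can switch on an integrated p53 reporter in cells lacking the protein. At least one does the same to native target genes, so qPCR can share the reporter's confounder. Your blot cannot settle this, because p53 can accumulate without driving the response.

Treat parental cells and pooled TP53-knockout clones side by side over closely spaced doses, confirming protein loss after treatment. Add bleomycin, which breaks DNA while leaving nucleosomes in place. It should raise luciferase only in the parental cells.

Measure the reporter and both transcripts. Normalize luciferase to cell number, then report treated divided by vehicle and treated minus vehicle for each genotype. Knockout can lower the baseline by hundreds of times, so make sure those readings exceed background.

Keep your heading if knockout eliminates induction. Otherwise, describe a p53-independent component and look for histone loss from chromatin. The evidence comes from few cell lines and other labs report mixed results, so check your own line before assuming either answer.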